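Two alanines are the standard means of disabling the short motif by which proteins attach to the ATG8 autophagy family. Yet such a mutant may release one family member and keep hold of most others, possibly using adjacent residues. Its normal behaviour then wrongly suggests that attachment serves no purpose.

Depleting the enzyme SIRT1 with interfering RNA sets a similar trap. Total protein falls steeply, but the amount at a DNA break may fall only modestly, perhaps because a small pool can supply one site. In each case, the outcome looks independent of something that was never fully removed.

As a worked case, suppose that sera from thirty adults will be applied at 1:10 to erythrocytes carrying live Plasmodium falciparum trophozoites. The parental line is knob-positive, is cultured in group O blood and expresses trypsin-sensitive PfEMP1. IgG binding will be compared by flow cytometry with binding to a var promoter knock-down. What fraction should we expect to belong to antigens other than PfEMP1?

The comparison equates less with none, so any surviving contribution lands in the wrong category. Residual surface PfEMP1 would be the counterpart of the retained partners and the local SIRT1. If the parent gives 100 units and the knock-down 30, the apparent answer is 30%. The better expectation is about 15%, since in this particular system around half the remainder appears to be PfEMP1 binding. That leftover antigen is inferred, and has not been seen directly.

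No larger deletion of the antigen itself is needed. A matched SBP1 knockout blocks its delivery, or a protease can clip it from intact cells. Give the knock-down 10 µg/mL TPCK-trypsin in PBS for 15 minutes at 37 °C, add inhibitor and wash. Avoid 1 mg/mL, which also cleaves the RIFINs that reportedly survive mild digestion. Subtract uninfected-cell and malaria-naive backgrounds, then divide the treated knock-down's signal by the mock-treated parent's to estimate the other-antigen fraction.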